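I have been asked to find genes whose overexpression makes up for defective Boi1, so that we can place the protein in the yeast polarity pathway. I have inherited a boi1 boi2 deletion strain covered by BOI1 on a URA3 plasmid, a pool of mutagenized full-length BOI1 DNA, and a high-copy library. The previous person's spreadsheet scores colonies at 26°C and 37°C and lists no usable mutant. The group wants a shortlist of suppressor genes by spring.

My shortlist depends on having a mutant that reliably fails on the selection plates, and this spreadsheet cannot tell me whether we had one. Some full-length boi1 mutants stop growing at 35°C but grow at 37°C, so they would have been scored as healthy. The suspected reason is that extra PI(4,5)P2 at 37°C supports a weakened PH domain. That is unproven, but the recovery itself means I cannot count on more heat to help.

First, I will clone the pool into a centromeric vector. Integration has failed to yield these alleles, perhaps because plasmids express slightly more protein. After transformation, I will remove the URA3 cover on 5-FOA at 26°C.

Second, I will measure the shelf temperatures and replica plate at 26°C, 35°C and 37°C, adding 33°C if there is room. At two days I will keep everything that grows at 26°C and fails on any warmer plate, letting 35°C decide. I should plan on ten thousand or more colonies for a handful of alleles.

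Third, I will spot serial dilutions beside the parent at all those temperatures and assign each allele its own restrictive temperature.

Fourth, I will confirm rescue by wild-type BOI1, sequence the candidates, and rebuild their mutations on the same kind of plasmid. If they keep hitting the same aromatic PH residues, randomizing those codons may add a few variants. Any tag or truncation will need a fresh profile, since the same substitution can behave differently in another construct.

Only then will I introduce the library and select at the verified temperature, probably 35°C. Every batch needs an empty-vector plate, because a shelf creeping toward 37°C could let unsuppressed cells grow and fill my shortlist with irrelevant genes. High-copy CDC42 or CDC24 is a candidate positive control. MSS4 and RHO3 are less suitable, since their rescue is partial and varies with the allele.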